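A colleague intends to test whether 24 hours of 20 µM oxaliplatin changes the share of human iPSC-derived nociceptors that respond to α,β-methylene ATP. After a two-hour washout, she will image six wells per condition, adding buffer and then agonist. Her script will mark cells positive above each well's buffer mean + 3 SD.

The scoring needs one change. This exposure can make neurons respond to buffer itself, even after washout. Those signals push her threshold up, so any smaller agonist responses get marked negative.

She should preselect a ceiling between untreated buffer noise and unmistakable agonist responses. Wherever real transients raise the threshold, she should use min(ceiling, buffer mean + 3 SD). That is a practical rule, although its gain in true responders remains uncertain. I would approve the plan with this cap, a separate tally of cells exceeding the ceiling on buffer, and a second comparison omitting them.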